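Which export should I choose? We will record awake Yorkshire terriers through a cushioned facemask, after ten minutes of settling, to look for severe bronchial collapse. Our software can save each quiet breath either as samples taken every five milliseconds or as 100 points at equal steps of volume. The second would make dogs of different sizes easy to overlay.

Consider how each format shares out its points. Sampling by amount moved gives nearly all of them to the fast part of a process, and leaves very few for a slow part, whatever its duration.

A severely affected dog can spend about three quarters of expiration moving very little air. Equal volume steps would reduce that to a short final stretch of the curve, and the overlay could look healthy.

Take the five-millisecond export. The sign of severe collapse can be a quick exhalation followed by a prolonged low-flow tail, with no flow-volume scooping, so plot both flow and remaining volume against time. For five to ten steady breaths, time the tail from the drop below 25% of peak expiratory flow until the next sustained inspiration, and divide by expiratory time. Provisionally flag a median above 0.14, and look for an early plunge that levels off on the volume plot.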